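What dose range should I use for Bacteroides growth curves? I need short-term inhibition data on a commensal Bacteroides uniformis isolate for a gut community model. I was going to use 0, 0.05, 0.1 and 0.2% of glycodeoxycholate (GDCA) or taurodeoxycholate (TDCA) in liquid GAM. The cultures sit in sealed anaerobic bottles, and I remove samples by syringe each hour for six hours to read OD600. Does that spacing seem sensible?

I would shift the GDCA series down to 0, 0.0125, 0.025 and 0.05%. A GAM culture with 0.1% GDCA may draw into the syringe easily at the start and then congeal as the run continues, so I would not count on 0.2% either. Once thickening begins, the OD values are invalid, and you cannot even tell whether they are too high or too low.

There is no need to impose the same ceiling on TDCA just because both are deoxycholates. It is usable at 0.1%, though your 0.2% level needs checking.

Support for the GDCA limit is anecdotal and comes from work with lactobacilli. Confirm it by incubating all your planned doses for six hours, with and without Bacteroides, tilting the bottles and drawing a sample hourly. Drop to a lower dose wherever the liquid thickens, and test again.

For the model, use 100 × treated OD600 / untreated OD600 at matching times, after blank subtraction. If higher GDCA doses matter, measure a minimum inhibitory concentration on an agar that supports your isolate.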